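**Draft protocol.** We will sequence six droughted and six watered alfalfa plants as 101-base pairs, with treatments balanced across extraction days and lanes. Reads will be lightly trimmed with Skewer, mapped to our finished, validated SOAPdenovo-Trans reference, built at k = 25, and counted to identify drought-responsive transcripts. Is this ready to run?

**Comments.** Batch confounding is the usual concern, but your balanced design deals with it.

You also use a default preparation with software that may have other needs, which can make a capable tool perform badly. The photocatalyst deazaflavin suffers in this way, decomposing faster in the DMSO chosen to dissolve its competitors. Light trimming suits Trinity but can halve SOAPdenovo-Trans's recovery of conserved genes at k = 25. For assembly, that program needs corrected, Q15-window-trimmed reads, despite losing nearly a quarter, and merits a trial against Trinity at k = 21.

That penalty requires the reads to enter the assembler. Yours will only be counted against a finished reference, a job in which light trimming maps more reads and correction adds little. Go ahead.

1. Trim all twelve libraries lightly.
2. Map them to the existing reference.
3. Count reads and test for differential expression.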